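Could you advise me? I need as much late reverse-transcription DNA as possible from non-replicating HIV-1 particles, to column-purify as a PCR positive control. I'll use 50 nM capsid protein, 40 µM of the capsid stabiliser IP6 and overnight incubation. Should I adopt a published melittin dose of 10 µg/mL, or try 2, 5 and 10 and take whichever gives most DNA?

You might worry about melittin interfering with PCR, but your column purification deals with that.

Choosing conditions by output alone can mislead when two mechanisms give the same output. Strong lidocaine, for example, makes nerves release a peptide even without the channels that the test is meant to examine. In your system, melittin below about 2.5 µg/mL can allow late DNA without IP6, possibly because surviving membrane protects the core. Someone measuring capsid stability would then underrate IP6.

That error requires an inference about what kept the core intact, and you are making none. You want only the DNA, which serves equally well as a template whatever protected its synthesis. Take your second option. Compare late copies at the three doses, keeping IP6 in every tube, and scale up the most productive, even if that is 2 µg/mL.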